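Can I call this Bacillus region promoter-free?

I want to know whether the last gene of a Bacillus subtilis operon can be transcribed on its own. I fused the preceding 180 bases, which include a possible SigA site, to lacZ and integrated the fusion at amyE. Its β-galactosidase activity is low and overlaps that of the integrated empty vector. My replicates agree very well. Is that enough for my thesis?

Subtracting the empty vector is customary, but it assumes that your insert leaves background unchanged. An insert can lower background, perhaps by blocking read-through, while its weak promoter makes up the difference. Replication cannot expose that cancellation.

Rebuild the fusion with an inactivating point mutation in every candidate −10 element, preserving length and junctions. Assay both versions together and subtract the mutant mean from the intact mean. A reproducible drop upon mutation shows activity, even if the original matches the empty vector. Until then, write "weak activity unresolved."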